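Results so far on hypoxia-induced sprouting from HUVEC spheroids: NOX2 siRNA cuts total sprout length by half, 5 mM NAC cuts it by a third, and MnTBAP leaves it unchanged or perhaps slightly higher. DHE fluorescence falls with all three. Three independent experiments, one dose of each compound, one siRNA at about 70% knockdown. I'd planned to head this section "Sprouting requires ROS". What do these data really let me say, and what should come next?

Your data support "NOX2 knockdown reduces hypoxia-induced sprouting", provisionally with one siRNA. "Requires ROS" goes too far, because inhibition is partial and the active species is unidentified.

My best guess is that hydrogen peroxide is the signal, since dismuting superoxide would lower DHE while preserving or raising peroxide. MnTBAP's failure to inhibit therefore doesn't rule out ROS. However, its SOD activity varies with purity, NAC broadly alters thiol metabolism, and DHE fluorescence isn't specific for superoxide.

I'd proceed in this order:

1. Confirm the knockdown result with a second siRNA or a resistant rescue construct, checking NOX4 expression and viability. An off-target effect is the main alternative.
2. Test PEG-catalase at about 100, 250 and 500 U/mL against inactivated enzyme, with and without MnTBAP. Inhibition in both cases, with loss of any MnTBAP increase, would implicate peroxide. If native catalase, which stays outside cells, also works, that points to an extracellular pool.
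3. Measure peroxide with HyPer7 under each treatment, maintaining hypoxia because reoxygenation generates ROS.
4. Try rescuing knockdown spheroids with glucose oxidase, titrated from about 0.1 mU/mL. It needs oxygen, so failure is inconclusive. Also test whether it induces sprouting in normoxia.
5. Run dose responses for pH-adjusted NAC (1 to 10 mM) and MnTBAP (10 to 100 µM).

Include normoxic controls and score at least ten spheroids per condition blind, treating each experiment as one replicate. If the first four agree, you can write "NOX2-derived hydrogen peroxide promotes hypoxia-induced sprouting".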